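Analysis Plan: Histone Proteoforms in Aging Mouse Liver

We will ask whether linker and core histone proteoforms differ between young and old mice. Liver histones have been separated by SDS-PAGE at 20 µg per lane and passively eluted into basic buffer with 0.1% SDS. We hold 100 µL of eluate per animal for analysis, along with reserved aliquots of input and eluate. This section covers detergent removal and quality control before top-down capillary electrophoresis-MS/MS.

All eluates will be precipitated with about 25% trichloroacetic acid (TCA), which retains H1 and gives a redissolvable pellet. Conventional acetone precipitation can leave H1 undetectable in these samples and split signals into +98 Da satellites that we might misread as age-related proteoforms. The satellites probably arise when base converts acetone into reactive condensation products. Cooling or shortening the incubation is not a dependable remedy. Acetone will therefore touch only the acidified pellet, where the risk should be lower.

1. We will add 33 µL of 100% (w/v) TCA dropwise to each 100 µL eluate and invert.
2. After 30 minutes on ice, we will centrifuge at 10,000 × g for 10 minutes at 4 °C and carefully withdraw the supernatant.
3. We will wash twice with 500 µL of ice-cold acetone, centrifuging each time at 16,000 × g for 5 minutes at 4 °C.
4. We will air-dry for 20 minutes at room temperature, dissolve in 100 µL of LC-MS water and dry in a vacuum concentrator.
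5. With the acetone gone, we will redissolve in 50 mM ammonium acetate, pH 9, matching the volume to the protein amount.

Support for this procedure is limited and mostly qualitative, so a standard containing all five histones will precede the liver samples. Its input, eluate and redissolved pellet will be compared band by band on a gel to separate extraction losses from cleanup losses. We will budget for losing up to about half overall. Relative to unprocessed standard, its spectra must retain H1 and show no new +98 Da series.

Because TCA favors H1, we will watch H4 closely and divide each family's signal by its fractional recovery before calculating ratios between families. Recovery will be measured again if loads fall substantially or the SDS concentration rises.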